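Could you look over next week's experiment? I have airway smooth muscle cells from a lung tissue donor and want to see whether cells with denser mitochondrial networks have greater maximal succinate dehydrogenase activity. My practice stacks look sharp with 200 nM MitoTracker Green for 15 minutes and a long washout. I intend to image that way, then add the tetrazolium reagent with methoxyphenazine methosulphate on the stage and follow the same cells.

Replace the dye with matrix-targeted GFP. Your staining can suppress the very activity you want to measure, and the washout and electron carrier will not protect it.

Apply CellLight Mitochondria-GFP at the manufacturer's dose for 24 hours at 37 °C, wash, and withdraw serum for 48 hours. Then image and assay as planned. GFP seems to leave activity intact, but the evidence is slight, so compare labelled, imaged cells with unlabelled controls, using 20–30 of each. Your volume densities may come out higher than with MitoTracker, so exclude the practice stacks.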